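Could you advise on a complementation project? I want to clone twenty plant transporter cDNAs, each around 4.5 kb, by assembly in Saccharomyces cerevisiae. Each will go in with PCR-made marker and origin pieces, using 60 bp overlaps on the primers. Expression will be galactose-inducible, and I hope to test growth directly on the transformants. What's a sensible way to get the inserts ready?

Think first about what will count as a finished insert. Usually it's a band in the right place, but one coordinate can't separate near relatives, and the whole signal gets assigned to the intended one. Formulation chemists meet this when an unfamiliar crystal shares a Raman band with melted drug and passes as amorphous. They need an independent test for crystalline order.

For you, the hidden form would be an insert without its overlap, barely 1% lighter. Marker and origin can close without it, giving transformants that fail to complement. You could then dismiss a perfectly functional transporter.

A long PCR product can look perfect yet probably lack intact termini, even from a very accurate enzyme, and that can outweigh point mutations. This rests on one other cassette, so check yours individually. Order roughly 20-nucleotide primers for the outer edge of each overlap and re-amplify every purified, diluted piece. Avoid your cloning primers, whose tails would replace what's missing. Add a water control and a finished construct if you have one. If construct and insert both fail, fix the test. If only the insert fails, remake it with a different polymerase, starting with PrimeSTAR GXL even at some cost in fidelity, and check again.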